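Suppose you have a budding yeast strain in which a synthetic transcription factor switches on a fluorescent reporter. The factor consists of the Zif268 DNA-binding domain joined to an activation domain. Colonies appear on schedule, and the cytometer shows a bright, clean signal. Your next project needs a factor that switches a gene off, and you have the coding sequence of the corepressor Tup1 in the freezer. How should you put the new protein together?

You will be tempted to keep Zif268 and exchange the other half. Use TetR instead, because a healthy activator strain does not tell you that the repressor will be tolerated. Zif268 fused to Tup1 or the Sin3 C-terminus can leave you with nothing to pick after a week, even at moderate expression from a centromeric plasmid.

Why might that be? A nine-base site turns up by chance roughly 90 times in the yeast genome. Cells may put up with stray activation, but silencing just one essential gene can stop them dividing. TetR's operator spans 19 bases, and the same repression domains on TetR allow normal growth.

So join TetR, a linker carrying an SV40 nuclear localisation signal, and Tup1, in that order. Express this from the HAC1 promoter and put four tet operators in the target promoter. Compare fluorescence with that same modified promoter without repressor, and check that 50 µM tetracycline restores it.

The growth evidence is qualitative and the stray binding is inferred, so always plate an empty-vector control alongside.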